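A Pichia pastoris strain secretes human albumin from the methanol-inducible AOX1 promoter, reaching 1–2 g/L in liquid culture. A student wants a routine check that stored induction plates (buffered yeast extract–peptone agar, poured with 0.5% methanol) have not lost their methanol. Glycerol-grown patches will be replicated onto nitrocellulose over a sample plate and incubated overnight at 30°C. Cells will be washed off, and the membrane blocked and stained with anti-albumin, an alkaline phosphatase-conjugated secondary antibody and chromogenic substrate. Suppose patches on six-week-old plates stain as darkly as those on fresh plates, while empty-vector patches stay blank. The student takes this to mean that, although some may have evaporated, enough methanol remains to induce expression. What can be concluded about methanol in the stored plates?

The blank empty-vector patches make endogenous phosphatase, residual cells and antibody cross-reaction unlikely explanations, so the stain can reasonably be attributed to albumin. The student also allows for some evaporation and claims only that enough methanol remains to induce. That claim still requires that a plate without methanol would give a visibly weaker stain.

AOX1 is repressed by glycerol, but the patches leave their glycerol behind on transfer, and any carryover should soon be consumed. Yeast extract and peptone can sustain protein synthesis, while the derepressed promoter can run at perhaps a percent or so of its induced level without methanol.

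Whether that matters depends on the amounts. A strain reaching 1–2 g/L accumulates 1–2 µg per microlitre of culture, so an induced patch could plausibly deposit micrograms overnight. One percent of that is tens of nanograms, captured directly on a small area of nitrocellulose. Alkaline phosphatase immunostaining can detect about a nanogram or less, and its colour levels off as precipitate builds up. Uninduced patches could therefore stain strongly, and with generous development might look as dark as induced ones. This has not been shown for these plates, but neither control excludes it, since the empty-vector strain makes no albumin and the fresh plates contain methanol.

The result shows that the stored plates support detectable albumin secretion, but it does not establish that they retain an inducing amount of methanol. Before adopting the check, the student should run the producing strain on otherwise identical plates poured without methanol, alongside fresh and stored plates, and reduce the cell load or development time until the fresh and methanol-free plates are clearly distinguishable.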